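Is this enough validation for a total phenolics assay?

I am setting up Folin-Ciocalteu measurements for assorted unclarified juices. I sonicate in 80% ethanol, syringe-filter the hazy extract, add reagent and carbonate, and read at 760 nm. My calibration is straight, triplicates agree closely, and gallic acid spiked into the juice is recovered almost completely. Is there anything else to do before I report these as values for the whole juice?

Your extract goes into the filter hazy, before it has met any reagent. Whatever reactive material is attached to that haze never gets assayed, and sonication does not guarantee its release. Your checks cannot see this. Standards and spikes are dissolved, so they pass through, while triplicates can all lose the same amount.

Move the filter to the end. Pipette from freshly mixed extract, complete the incubation with reagent and carbonate, then filter through 0.22 μm nylon and read without delay. Keep the timing equal across tubes, and filter your standards and blanks too. Substituting a fast spin at the start won't help, because it also takes away the particles.

You could be reading low by a fifth or more, though that estimate has little backing across juice types. Measure your own shortfall on split extracts as 100 × (1 − old order / new order), and compare filtered with unfiltered reacted standards to check for colour binding. Don't turn the shortfall into a correction factor, since it varies by sample. Unless it is negligible, label your existing numbers as the clarified fraction.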